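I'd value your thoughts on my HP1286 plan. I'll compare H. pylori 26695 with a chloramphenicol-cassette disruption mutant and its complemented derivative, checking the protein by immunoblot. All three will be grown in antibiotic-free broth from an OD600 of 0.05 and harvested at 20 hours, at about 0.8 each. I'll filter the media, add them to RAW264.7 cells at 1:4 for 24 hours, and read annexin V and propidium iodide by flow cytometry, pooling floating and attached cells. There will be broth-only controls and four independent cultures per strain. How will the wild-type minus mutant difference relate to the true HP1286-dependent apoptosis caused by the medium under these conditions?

Annexin V and propidium iodide staining is simplest in suspension cells, which can be collected completely and without injury. RAW264.7 cells are adherent and phagocytic, so detachment can damage their membranes, and healthy cells can engulf dying neighbours. Pooling floating and attached cells removes the main sampling bias. With gentle, identical harvesting, handling damage should add a similar small background to each group and largely subtract out. Engulfment or fragmentation could trim the difference, but would have to remove a large share of dying cells to conceal a substantial effect. That is unlikely unless death is very early or extensive.

The filtrates also contain other active material, including VacA, gamma-glutamyl transpeptidase and products of bacterial lysis. This would mislead if the mutant released substantially different amounts for reasons unrelated to HP1286. Matching the inoculum, harvest time and final density makes a large growth-related difference unlikely, and antibiotic-free broth excludes chloramphenicol carryover. Shared factors could compress the difference if they killed nearly every cell, but that would be obvious in the mutant group. Any cooperation between those factors and HP1286 properly belongs to the HP1286-dependent effect of this medium.

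Finally, the cassette could affect neighbouring genes, or the mutant could carry a secondary change. The complemented strain tests this directly, because restoring HP1286 to about its normal level should not repair an unrelated defect.

The wild-type minus mutant difference should therefore be a reasonable estimate of the true HP1286-dependent apoptosis at this dilution and at 24 hours, with no large systematic bias expected. Early apoptotic and double-positive fractions should be reported separately, since the latter can include necrosis. If HP1286 contributes, the wild type and complemented strain should give similar values above the mutant, while any excess of mutant over broth alone represents HP1286-independent activity. The plan is sound as described.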